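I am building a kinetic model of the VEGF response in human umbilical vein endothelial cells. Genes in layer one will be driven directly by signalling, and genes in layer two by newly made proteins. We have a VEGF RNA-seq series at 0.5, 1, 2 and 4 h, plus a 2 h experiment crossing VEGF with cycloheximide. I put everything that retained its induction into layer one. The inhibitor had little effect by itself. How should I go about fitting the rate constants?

The fit needs one more experiment, because the layer assignments are not yet secure. A transcript can be substantially inhibited at 1 h and reach its normal level by 2 h. Cycloheximide activates stress kinases and blocks production of feedback repressors, which probably sustains accumulation, even for genes it scarcely affects alone. Placing such a gene in layer one would force its rate constants to absorb a missing translation step.

1. Mark the present layer-one genes as resistant at 2 h, with class unresolved.
2. Read each gene's first significant rise from your existing series. Do not assign layers by speed, since second phase RNA can appear within an hour and immediate early RNA can take two.
3. Collect untreated (U), VEGF (S), cycloheximide (C) and combined (B) cultures at those onsets and later. That usually means 1 and 2 h, plus 0.5 h for the fastest genes. Spend your budget here first.
4. Begin with 20 μM inhibitor, added 10 minutes ahead of VEGF, and give C the same total exposure.
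5. For each time with significant induction, compute I = 1 − (B − U)/(S − U) from linear expression values.
6. Compute 1 − (B − C)/(S − U) too. This treats the drug's own effect as additive. Flag genes that switch class.
7. Assign layer one when I remains below 0.2 from onset, including negative values. Assign layer two provisionally when early I is 0.2–0.8, regardless of later recovery, and confidently when I exceeds 0.8 and the drug alone has no effect.
8. Plot all four trajectories and inspect them for an early gap that closes. Support for this pattern is limited to transcript groups in one cell type with one stimulus, and the cutoffs are conventions.
9. Fit the constants to the inhibitor-free series, trying flagged genes in both layers. Allow partly inhibited genes a direct input too, since partial inhibition suggests only that their full response needs new protein.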